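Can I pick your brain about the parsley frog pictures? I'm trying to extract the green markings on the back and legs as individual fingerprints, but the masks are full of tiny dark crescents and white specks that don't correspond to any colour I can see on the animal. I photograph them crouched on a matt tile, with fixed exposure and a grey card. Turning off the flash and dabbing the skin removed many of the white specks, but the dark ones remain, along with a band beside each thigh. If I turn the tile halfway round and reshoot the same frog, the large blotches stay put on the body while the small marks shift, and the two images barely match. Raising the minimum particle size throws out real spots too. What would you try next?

Try photographing them underwater with the hind legs held back. The crescents are almost certainly shadows from skin warts, and the bands are shadows from the folded thighs, which explains why marks shift when you turn the frog while real pigment stays put. Dabbing leaves the wart shadows, whereas submersion suppresses both them and the gloss.

1. Rinse the frog and briefly submerge it in a plain tub of shallow, clean, amphibian-safe water. Shoot straight down through a still surface, with direct light blocked and the flash off, and redo the grey card.
2. Have a helper gently draw the hind legs back by the ankles, without twisting or fully straightening them, to expose the markings consistently. If that's impractical, leave the frog free in the water, exclude the thigh creases and match on the back.
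3. Segment by colour, using the a* channel in Lab, where green separates from merely dark. Exclude blown highlights and nearly black pixels, and keep the minimum particle size low. This may also rescue existing pictures.

The benefit may vary with species, so repeat your half-turn test after each change, until the aligned masks agree. If shadows persist, surround the tub with a white diffuser with a lens hole, lit by two to four cool-running LEDs. If white glints persist, use polarising film on two opposed lamps and a crossed polariser on the lens, with no diffuser between film and frog. If small marks still wander, keep only those present in both orientations, or match on the large blotches alone.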